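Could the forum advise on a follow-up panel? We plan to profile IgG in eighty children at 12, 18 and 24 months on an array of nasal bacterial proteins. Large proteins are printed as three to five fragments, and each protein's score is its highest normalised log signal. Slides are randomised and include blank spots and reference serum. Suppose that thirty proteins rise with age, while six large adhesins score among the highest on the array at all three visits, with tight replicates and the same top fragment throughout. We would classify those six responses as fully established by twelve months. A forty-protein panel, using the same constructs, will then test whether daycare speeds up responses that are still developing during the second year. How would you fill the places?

The thirty rising proteins look like easy choices, so let's work out whether the six adhesins are really finished. Could their early signal be maternal antibody? With a half-life near a month, less than a thousandth remains at a year, and it would hardly stay high until two. Slide effects are also a poor explanation, given randomisation and reference serum. Saturated spots are possible, since a ceiling gives beautifully tight replicates, although we haven't been told that these signals reach it.

But suppose the measurement is perfectly linear, and look at what the score keeps. Say one fragment reads 30,000 at every visit, while three others climb from 500 to 2,000 to 8,000. Those three have risen sixteenfold, and the protein's score hasn't moved at all. Finding the same top fragment throughout only tells us that nothing overtook it. In effect, we have followed one fifth to one third of each adhesin and declared the whole response complete.

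Is hidden growth plausible? From general immunology, an exposed or repeated region can dominate early, with antibodies to other regions accumulating over later encounters. Repeated colonisation is just what daycare should supply. These adhesins could therefore be among your best places to see it act, through broader recognition. Their size matters too, because a small protein printed whole has no separate fragment readings for the scoring rule to discard.

I'm sure the maximum cannot establish that these responses are complete, though whether they actually broaden remains open. Happily, the answer will already be in your array files. Before ordering, plot each adhesin fragment separately across the three visits within children. That is only eighteen to thirty fragments and needs no more serum.

I would give thirty places to the rising proteins and hold six for the adhesins, keeping each one that has any fragment still climbing. The last four places, plus any released by adhesins that prove flat throughout, can go to the next best age trends. Carry the retained adhesins forward with all their constructs, and test the daycare effect fragment by fragment.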